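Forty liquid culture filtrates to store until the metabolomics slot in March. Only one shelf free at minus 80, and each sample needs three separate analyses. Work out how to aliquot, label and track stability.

I'd freeze four single-use aliquots per sample, one per analysis plus a spare. Those 160 tubes, plus controls, fit in three 81-place boxes.

1. Confirm volumes and tube type with the facility. Otherwise, use 0.5 to 1 mL in 2 mL polypropylene screw-cap cryovials from one lot.
2. Working on ice, pool about 0.5 mL of every filtrate for quality control (QC) and divide it into about 30 aliquots. Prepare six uninoculated medium blanks, filtered identically.
3. Freeze everything promptly, upright on dry ice.
4. Use printed cryolabels with sample, aliquot and date, such as S01-A, and mark the caps. Record box position, harvest date, culture density and any thaws in a spreadsheet.
5. Give each analysis its own box, with spares and controls spread across all three, so one retrieval leaves the rest frozen.
6. If you have HPLC or LC-MS access, measure a few key compounds in triplicate QC aliquots now, midway and in March, against fresh standards. Investigate drift beyond about 15 to 20 percent. Keep the freezer temperature log too, though it can't prove chemical stability.

If space is tighter, use 0.5 mL tubes with smaller volumes. Freeze-drying suits dilute samples needing concentration, but loses volatiles. In March, thaw on ice, mix well and randomize the run order.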